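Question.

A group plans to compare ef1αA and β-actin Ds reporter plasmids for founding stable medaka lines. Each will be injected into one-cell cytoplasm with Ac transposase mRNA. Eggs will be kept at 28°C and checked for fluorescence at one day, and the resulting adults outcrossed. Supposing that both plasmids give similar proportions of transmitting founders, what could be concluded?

Model answer. Two different candidates are being judged under a single conventional condition. A tie can then deceive, provided that another usable condition would bring out one candidate's strength. This happens when medaka eggs are used to make protein for one-day whole-egg lysates. The promoters tie in cytoplasm, yet yolk injection raises ef1αA activity about 3.5-fold and does nothing for β-actin.

That benefit depends on counting protein made outside the embryo. Founding a line requires DNA to enter the cells that will make eggs or sperm, and material passes poorly from medaka yolk into the embryo. Cytoplasm is therefore the right site for both plasmids.

The group could conclude that, within the precision of its founder counts, the plasmids transmit about equally well. It should keep injecting the cytoplasm and choose the promoter by the expression pattern wanted in the offspring.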